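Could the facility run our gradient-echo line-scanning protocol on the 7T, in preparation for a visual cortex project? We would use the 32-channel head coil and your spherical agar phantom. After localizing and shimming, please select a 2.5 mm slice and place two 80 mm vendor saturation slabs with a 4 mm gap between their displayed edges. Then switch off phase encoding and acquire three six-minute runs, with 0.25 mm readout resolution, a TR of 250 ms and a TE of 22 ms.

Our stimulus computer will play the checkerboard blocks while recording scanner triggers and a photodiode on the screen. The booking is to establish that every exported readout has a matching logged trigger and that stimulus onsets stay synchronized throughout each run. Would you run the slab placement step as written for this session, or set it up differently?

The weak point of those slabs is how well they define the line. With phase encoding off, everything excited in the slice collapses onto the readout axis, so signal surviving outside the gap looks just like signal from within it. An 80 mm slab can have transition zones comparable to your whole 4 mm gap, eating into the strip you meant to keep. The uneven transmit field at 7T will also leave some agar incompletely saturated. Your profile could therefore be weaker and less localized than the display suggests.

Could that affect what this booking has to establish? The trigger comes from the sequence's timing hardware, and a readout is recorded wherever its signal originated. The photodiode responds to light from the screen. Even a badly defined line leaves you with the same readout count, trigger times and stimulus onsets, and agar has no visual response to dilute. Adjusting the slabs would spend scanner time without improving any of those comparisons.

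The saturation pulses do take time and deposit radiofrequency power. A 250 ms TR leaves ample room for them alongside a 22 ms echo, and the scanner checks predicted power before starting, so any need for a longer TR would be apparent at the console. Keeping the pulses also means you test the sequence timing you actually intend to use.

As for the matching itself, six minutes should give 1,440 readouts. Dummy scans might send triggers without exporting data, or the sequence might trigger only once per group of lines. Either would show up as a mismatch, while a dropped trigger would leave a 500 ms interval and clock drift would appear as a growing offset against the photodiode. These are the faults your three runs are designed to reveal.

I am confident that slab quality cannot change your timing verdict, although the session will not establish that the line is sharp enough for cortex. For this booking, I would place the slabs exactly as written.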